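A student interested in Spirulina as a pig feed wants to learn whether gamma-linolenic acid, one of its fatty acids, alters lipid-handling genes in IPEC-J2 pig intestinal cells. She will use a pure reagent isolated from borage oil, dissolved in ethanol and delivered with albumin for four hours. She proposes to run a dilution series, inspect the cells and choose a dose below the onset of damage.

Question 1. When does simply diluting to a tolerated dose sell an algal experiment short?

It does so with extracts of certain dried microalgae. IPEC-J2 cells exposed for up to eight hours tolerate roughly tenfold to a thousandfold more Spirulina or Chlorella extract if the powder is washed before its cells are broken. Someone preparing those extracts should compare washed and unwashed portions of their lot before fixing doses.

Question 2. Does that apply to this student's material?

No. Her reagent is a single purified fatty acid from borage. Spirulina supplies the motivation, but no algal powder enters the wells, so neither does anything that washing would remove from it. There is no biomass to wash or homogenise.

Question 3. How should she set her dose?

She should follow her proposal. She dilutes the fatty acid, holds ethanol and albumin constant across the wells, including the vehicle control, and looks for rounding and detachment after four hours. She then runs the gene expression experiment comfortably below the limit, for example at half the highest harmless concentration.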